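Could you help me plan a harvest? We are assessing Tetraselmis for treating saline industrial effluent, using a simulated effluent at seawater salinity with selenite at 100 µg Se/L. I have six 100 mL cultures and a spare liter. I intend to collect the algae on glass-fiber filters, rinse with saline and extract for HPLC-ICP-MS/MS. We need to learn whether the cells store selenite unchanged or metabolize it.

The compound you want to measure inside the cells is also the one surrounding them. At your dose, 10 µL of trapped effluent contributes 1 ng of selenium, while a whole pellet may contain just tens to hundreds of nanograms. Saline dilutes that liquid but can leave selenite attached to cell surfaces, which would look like storage.

The key change is to wash repeatedly with phosphate, which probably competes for those surface sites and leaves organic selenium largely intact. Skip the filters too, since they can retain several times more selenite even with phosphate washing.

1. Make up 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5. Check that its osmolality matches your effluent, then put it on ice. Leave out calcium and magnesium to avoid precipitates.
2. Collect the algae at 5,700 × g for 20 minutes at 4 °C.
3. Suspend each pellet in the cold solution in a 5 mL tube, spin at 3,800 × g for 10 minutes at 4 °C, and draw off the liquid.
4. Do this three times altogether, always with phosphate, then freeze the pellets straight away in liquid nitrogen.

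These conditions are workable but unoptimized, and support comes from very few species, so try your spare liter first. Divide it among one, two and three washes, each with and without phosphate. Measure selenite and organic peaks per cell in the extracts, checking selenite by standard addition. A blank saline rinse cannot reveal what remains bound.

You want selenite to flatten out while the organic peaks hold. If it keeps dropping, try a fourth wash. If the organic peaks also drop, suspect leakage or lost cells and adjust salinity or spin force. Call whatever remains putative, wash-resistant selenite, because neither its identity nor its location is proven.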